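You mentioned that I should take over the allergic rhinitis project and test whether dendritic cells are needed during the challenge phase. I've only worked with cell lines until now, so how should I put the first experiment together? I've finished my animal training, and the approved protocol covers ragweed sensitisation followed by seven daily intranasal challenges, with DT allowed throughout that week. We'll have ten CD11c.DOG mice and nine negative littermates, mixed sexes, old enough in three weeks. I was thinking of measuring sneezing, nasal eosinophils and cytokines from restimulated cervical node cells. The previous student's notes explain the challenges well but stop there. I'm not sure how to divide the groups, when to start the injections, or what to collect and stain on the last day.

I'd sensitise and challenge everyone and give everyone DT, comparing transgenics with negative littermates. That controls for toxin effects without spreading nineteen mice too thinly.

1. Use two mice per genotype to confirm depletion in nose and nodes 24 hours after DT, and to practise the dissection. That leaves eight versus seven, balanced for sex and housed with mixed genotypes.
2. Sensitise as written, without DT. Ideally, start DT the day before challenge, but check that this and the pilot are covered. Otherwise, amend the protocol now.
3. The usual DOG dose is 8 ng/g intraperitoneally, daily through the challenges. This strain tolerates a week of dosing, but weigh daily and use single-use aliquots.
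4. Film ten minutes after the first, fourth and last challenges, and count sneezes and rubs blind to genotype.
5. Harvest 24 hours after the last challenge. Take serum for ragweed-specific IgE, cervical nodes, nasal mucosa and spleen as a depletion check. Digest mucosa with about 1 mg/ml collagenase D plus DNase for 30 to 45 minutes at 37°C.
6. After Fc block, stain for viability, CD45, CD11b, Siglec-F, Ly6G, CD11c, MHCII, CD64, CD26, XCR1 and Mgl2 (CD301b), adding counting beads. Eosinophils are CD11b+ Siglec-F+ with high side scatter. Conventional DCs (cDCs) are CD11c+ MHCII-high, CD26-high and CD64-negative. Count neutrophils too, since depletion can raise them.
7. Judge depletion on numbers of XCR1+ cDC1s and Mgl2+ cDC2s, counting CD64+ CD11c+ MHCII+ cells separately. With repeated DT in inflamed lung, CD64+ inflammatory DCs can rise enough that total and CD11b+ DC counts don't fall despite effective depletion. The nose may differ, so check these subsets at harvest even if the pilot looked clean.
8. Culture 200,000 to 400,000 node cells per well with and without ragweed extract, starting around 100 µg/ml, for three to four days. Measure IL-4, IL-5 and IL-13.

The main trap is that depleted nodes also lack the DCs needed for restimulation, so low cytokines could arise in the dish. Add equal numbers of T-depleted wild-type splenocytes to parallel wells from both groups.

If you can get three or four spare wild-types, challenge them with saline for a baseline. Expect this first run to detect only large effects, and include transgenics without DT in the repeat, remembering that some CD11c+ macrophages are depleted too.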